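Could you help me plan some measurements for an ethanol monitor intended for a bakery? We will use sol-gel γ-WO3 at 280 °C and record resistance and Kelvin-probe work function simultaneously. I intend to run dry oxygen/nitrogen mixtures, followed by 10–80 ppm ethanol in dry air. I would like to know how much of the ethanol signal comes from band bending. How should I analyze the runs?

Test the oxygen series before you calibrate anything with it. At 280 °C, take dry oxygen stepwise from 20% to zero and back, waiting for steady resistance (R) and work function (φ) each time.

My reason is that flame-made, undoped γ-WO3, normally run near 330 °C, gives a non-monotonic relation in dry oxygen despite a log-linear one in acetone. Fitting such oxygen points produces an arbitrary calibration. Whether this carries over to your preparation and temperature is unproven, and ethanol needs its own inspection.

If ln R is linear in φ and retraces, use that line to convert your ethanol resistances into band-bending changes.

If it reverses direction, leave it unfitted and start with ethanol alone. Keep oxygen fixed, refer both signals to dry synthetic air, and look for a log-linear relation with shifts far larger than your probe noise. Given that, fit ln(R/R_air) = Δφ/(mkT), using kT = 0.0477 eV. Since straightness cannot exclude proportional affinity or bulk contributions, report the result as ethanol's apparent m.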